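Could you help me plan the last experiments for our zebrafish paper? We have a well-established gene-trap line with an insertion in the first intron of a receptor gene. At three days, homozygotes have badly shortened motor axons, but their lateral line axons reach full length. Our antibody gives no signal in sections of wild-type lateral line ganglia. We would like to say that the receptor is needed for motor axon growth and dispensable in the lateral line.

Make a germline deletion your priority. Even a trap with severe effects can be spliced around, leaving enough receptor to spare a whole class of neurons. Remove essential early coding sequence, outcross, intercross carriers, and confirm protein loss by western blot with a validated antibody. Measure both axon types in deletion, trap and wild-type larvae matched for stage and background. Short lateral line axons in deletion larvae would overturn your claim. Also check expression across development with single-cell sequencing or a tagged allele, because ganglion sections can miss axonal protein.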